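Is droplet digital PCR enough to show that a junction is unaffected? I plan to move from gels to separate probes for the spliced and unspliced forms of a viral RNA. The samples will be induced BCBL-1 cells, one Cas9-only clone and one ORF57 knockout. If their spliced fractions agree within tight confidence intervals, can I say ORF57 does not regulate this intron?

Comparing two clones is standard, but precise counting cannot fix the reference. Cas9-only BCBL-1 clones induce far less ORF57 than parental cells, perhaps too little to move your intron.

Run co-induced parental cells through the same droplet assay, and blot all three for ORF57 and an induction marker against a parental dilution series. If the control is low and only parental splicing stands apart, try dose-stepped rescue. If its level is normal or all three match, probe compensation by acutely depleting parental ORF57. Don't make the claim from two clones alone.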